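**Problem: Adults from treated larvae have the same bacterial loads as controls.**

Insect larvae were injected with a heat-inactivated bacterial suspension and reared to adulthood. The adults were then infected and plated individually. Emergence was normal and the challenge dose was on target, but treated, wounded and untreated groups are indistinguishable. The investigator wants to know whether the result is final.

Inactivating the inoculum is the customary way to prevent carryover, but it can remove the protection too. Adult clearance appears to improve when the stimulus remains through metamorphosis.

**Remedy:** Switch the main larval treatment to fresh, live, tetracycline-sensitive laboratory E. coli. For mosquitoes, inject about 34,000 colony-forming units in 69 nL into early fourth instars, verifying the dose by plating. Retain the untreated, sterile-medium and inactivated groups, and add 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. Challenge five-day-old adults with resistant E. coli and plate on tetracycline 24 hours later, which excludes the larval strain.

**Interpretation:** Expect live cells and microspheres to reduce mosquito loads by more than half. If neither helps, inspect the injection technique. Examine unchallenged adults for surviving bacteria on permissive plates and for elevated hemocytes, since either indicates transstadial immune activation rather than strict priming. Support for the persistence explanation is narrow, so use the microsphere and inactivated groups to test it in your own insects.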